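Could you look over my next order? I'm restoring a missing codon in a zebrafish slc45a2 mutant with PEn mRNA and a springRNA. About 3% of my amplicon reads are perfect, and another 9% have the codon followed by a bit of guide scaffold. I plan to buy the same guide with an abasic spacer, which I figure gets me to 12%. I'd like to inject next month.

Budget for about 3% with that guide. The spacer should remove much of the copied scaffold, but embryos, unlike cultured human cells, show no clear conversion of those products into perfect alleles. A small gain remains possible, since the evidence is limited. Here is what I would do instead.

1. Spend the money on an end-protected pegRNA with a homology arm, which can raise exact insertion severalfold. The arm probably aligns the junction that end joining now repairs sloppily.
2. Follow the scaffold with a 13 nt homology template, the codon's reverse complement and a 10–13 nt primer-binding site. Derive the first and last by reverse-complementing your mutant's PAM strand immediately downstream and upstream of the cut, respectively.
3. Keep the mRNA, inject old and new guides into sibling one-cell embryos, and incubate at 32°C.
4. Sequence about ten embryos from each group separately.
5. Advance whichever gives more perfect reads as a share of total reads. Dividing by edited reads alone would reward a guide merely for making fewer byproducts.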